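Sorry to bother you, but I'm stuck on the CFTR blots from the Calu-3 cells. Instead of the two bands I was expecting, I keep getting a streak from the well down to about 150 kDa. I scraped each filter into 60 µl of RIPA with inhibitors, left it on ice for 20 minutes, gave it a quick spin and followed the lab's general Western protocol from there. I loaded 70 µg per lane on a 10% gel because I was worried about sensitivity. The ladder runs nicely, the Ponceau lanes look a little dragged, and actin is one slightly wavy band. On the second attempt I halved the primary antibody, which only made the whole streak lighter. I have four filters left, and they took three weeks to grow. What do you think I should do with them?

Keep the four filters for now, and test the sample preparation on just one. My best bet is that the general protocol includes boiling, which aggregates CFTR and gives just this sort of streak from the well. Check that step first. The dragged lanes and wavy actin suggest that overloading and leftover DNA or mucus are contributing too. Less antibody wouldn't fix either problem.

If you have lysate that was never heated, use that before touching a filter. Otherwise, wash one filter well with cold PBS to remove apical mucus, and lyse it in about 100 to 150 µl of RIPA with fresh inhibitors for 30 minutes on ice. Shear it through a fine needle or add Benzonase if it is stringy, then spin at about 16,000 g for 15 minutes at 4°C and take only the clear supernatant. Add Laemmli buffer with 50 mM DTT and warm at 37°C for 15 minutes. Freeze the spare lysate in aliquots at minus 80°C.

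Load 15 and 30 µg on a 6 to 7% gel or a 3 to 8% Tris-acetate gel, since 10% resolves poorly at this size. Calu-3 cells make plenty of CFTR, so that should be enough. Run a boiled 30 µg aliquot alongside, and if only that lane streaks, you have your answer. Wet transfer overnight in the cold at about 30 V with no more than 10% methanol, and use your original antibody dilution. Actin may run off, so use Ponceau or vinculin for loading.

Expect a broad mature band C around 170 to 180 kDa and a much weaker band B near 150 kDa. A fuzzy C with barely any B is normal in these cells.

If that works, process the other three the same way. If the unboiled lanes still streak, keep feeding them while you check the antibody on CFTR-positive and negative lysates, and use Calu-3 grown on plastic for further troubleshooting.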